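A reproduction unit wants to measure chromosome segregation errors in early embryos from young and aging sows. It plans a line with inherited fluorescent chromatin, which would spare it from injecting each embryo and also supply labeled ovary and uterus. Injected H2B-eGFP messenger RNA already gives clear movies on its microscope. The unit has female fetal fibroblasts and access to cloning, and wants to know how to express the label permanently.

Most people would put H2B-eGFP behind CAG and pick the brightest cells. To see why that falls short, consider where the image comes from.

Chromosomes glow because tagged histone is packed into them. Once they stand clear of background, more label adds little to the scoring. An injected message is temporary, but an inherited reporter also loads neurons for life. CAG-H2B-eGFP pigs can seem normal as newborns and then suffer disabling axonal degeneration at three to five months, before a gilt could breed. The goal is therefore sufficient signal from less protein.

Beta-actin is transcribed throughout the body, and an internal ribosome entry site (IRES) lets its transcript produce a separate reporter while still making actin. One such allele gives roughly half the CAG brightness and a quarter to a third of the fusion protein. This leads to the procedure.

1. Direct Cas9 to the ACTB 3′ untranslated region, keeping the coding region, stop codon and native polyadenylation signal.
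2. Cotransfect a circular donor in which arms of about 1 kb flank the EMCV IRES and porcine H2B-eGFP. Leave out promoters, additional polyadenylation signals, drug markers and the intact guide target.
3. After about four days, collect the roughly 2% of fibroblasts that fluoresce and expand them singly.
4. With primers beyond the arms, establish that both junctions are right and a wild-type allele remains. Clone from evenly labeled heterozygous colonies, without ranking them by brightness.
5. Outcross to wild types, expecting half carriers. Delay herd expansion until both generations have normal gait long after five months, and examine brain, cord and muscle if signs appear.
6. Compare GFP with DAPI in frozen ovary and uterus, using anti-GFP antibody for paraffin material. Check signal directly at each embryo stage needed.

Dose remains an inference, with no known safe level. Homozygotes are unassessed, so do not breed them to gain signal.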